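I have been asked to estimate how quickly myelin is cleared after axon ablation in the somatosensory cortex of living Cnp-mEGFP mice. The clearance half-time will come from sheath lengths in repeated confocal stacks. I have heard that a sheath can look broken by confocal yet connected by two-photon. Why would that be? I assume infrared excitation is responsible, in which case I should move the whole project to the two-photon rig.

My assumption runs ahead of the evidence. These sheaths do shorten, and can come to resemble rows of bright pieces. The suggestion that confocal misses dim links visible by two-photon rests on limited, qualitative observations, and has not been established on the same sheaths. A detection limit could explain it, but that might lie in the detector or settings, so our confocal may be enough.

It matters because every link I overlook becomes cleared myelin in my calculation, which can pull the half-time earlier.

Before the series, I will reimage a few fragmented sheaths and healthy neighbors with more power or averaging, comparing each gap with nearby background. Blur and crossing processes add light too, so I will accept only a thin strand following the sheath in individual slices. Those strands count toward percent remaining, 100 × current length / baseline length, from which I will get the half-time.

If links appear, I will use those confocal settings from baseline onward. If none do, I will try the same sheaths by two-photon and move the project only if that adds meaningful length.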